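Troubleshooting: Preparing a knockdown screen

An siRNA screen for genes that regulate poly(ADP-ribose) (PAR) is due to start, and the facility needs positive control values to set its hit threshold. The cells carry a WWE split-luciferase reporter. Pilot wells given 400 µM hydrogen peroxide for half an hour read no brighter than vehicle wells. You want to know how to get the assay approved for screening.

Likely cause: The stimulus is about ten times too strong. Light output climbs from around 12.5 to 50 µM peroxide and is suppressed beyond that, so a functional reporter can appear inactive while PAR is still present. Oxidative interference with the readout is suspected but unproven.

Remedy: Reduce the peroxide before altering the timing or recloning.

1. Prepare doubling concentrations from about 3 to 200 µM, plus vehicle, with eight wells each. The quoted ceiling rests on a single line, so use your screening cells, medium and density.
2. Duplicate the layout with cells whose N-terminal fragment carries the WWE mutation R163A, which prevents PAR binding.
3. After 30 minutes, change to medium containing 150 µg/mL D-luciferin. Read four minutes later.
4. Calculate mean treated signal over mean vehicle signal for each line. Choose a dose where the sensor is still climbing and the mutant stays near 1.

Verification: Set the hit threshold only after a PARP inhibitor lowers this response and an inhibitor of the PAR-degrading enzyme PARG raises it. Flag hits that dim both lines as interference.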